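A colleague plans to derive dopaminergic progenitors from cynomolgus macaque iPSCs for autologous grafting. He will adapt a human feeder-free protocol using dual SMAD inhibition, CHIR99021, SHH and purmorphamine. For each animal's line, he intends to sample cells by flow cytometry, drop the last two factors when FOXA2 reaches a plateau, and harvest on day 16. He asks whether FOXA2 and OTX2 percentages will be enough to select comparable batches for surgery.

The plan needs an EN1/LMX1A measurement before either the withdrawal day or the batch criteria are fixed. In human cells, in one line at any rate, purmorphamine continued through patterning produces a much higher EN1-positive fraction at day 13 than earlier removal does. The FOXA2, LMX1A and OTX2 percentages are already high and do not respond. His criteria would rate those two human cultures as equivalent. Macaque cells may or may not behave this way, which makes a pilot worthwhile before any animal is committed.

He should proceed as follows.

1. Confirm that the EN1, LMX1A, FOXA2 and OTX2 antibodies work on macaque material. If EN1 resolves poorly by flow, use imaging of sister wells.
2. Stain the planned harvest from each animal's line for all four. Keep the schedule wherever EN1/LMX1A co-expression is high, and revisit patterning more broadly if several markers are weak.
3. Where EN1 is the only weak marker, divide one differentiation. Withdraw as planned in one arm, and supply 2 µM purmorphamine to the end of patterning in the other. Match the start day, density, SHH, CHIR99021 and any FGF8.
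4. On day 16, express EN1/LMX1A double-positive cells as a share of all nuclei, or all intact single cells by flow. Gating on FOXA2 first would hide unwanted cells that would still enter the graft.
5. If extension improves that share and maintains FOXA2 and OTX2, reproduce the advantage in two further differentiations and adopt it for that line.
6. If it does not, stay with the original withdrawal and day 16 harvest. Titrate the late CHIR99021 boost if EN1 remains scarce, allowing for any serum replacement in the medium.

This pilot settles progenitor identity, leaving any effect of longer exposure on graft performance as an open question. My recommendation is to drop the FOXA2 plateau as the deciding test and schedule surgery once each line reproducibly gives high EN1/LMX1A co-expression.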